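Complementation is meant to reveal which residues an enzyme needs: mutate one, and see whether bacteria still grow. But E. coli needs so little biotin that a crippled biotin-making enzyme, if overproduced, can supply enough, and its catalytic serine looks dispensable. A sensitive readout can make a remnant of function count for a lot.

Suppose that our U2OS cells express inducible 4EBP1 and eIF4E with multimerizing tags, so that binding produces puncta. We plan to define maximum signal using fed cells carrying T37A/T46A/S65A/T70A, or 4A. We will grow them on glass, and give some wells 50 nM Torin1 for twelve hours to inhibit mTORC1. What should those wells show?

To answer "no change" is to assume that point mutations remove all of a function. Often some survives, and the assay enlarges it. Here the remnant is regulation by mTORC1, probably through unmapped sites, and clustering may magnify it as growth does for the enzyme. Our supposed maximum would then be too low.

So be prepared for more puncta: 4A can still respond, although not every lab finds this. Lowering expression helps with the bacteria, but this response can persist even at low expression. For an always-on control, change every 4EBP1 serine and threonine to alanine. Check it beside 4A, with and without Torin1, in cells of matched fluorescence, and require equally high scores in both conditions.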